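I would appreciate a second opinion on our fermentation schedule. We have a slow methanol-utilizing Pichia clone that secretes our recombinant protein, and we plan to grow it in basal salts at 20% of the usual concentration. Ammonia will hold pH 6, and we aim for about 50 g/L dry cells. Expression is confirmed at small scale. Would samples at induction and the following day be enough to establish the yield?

Those two samples could both be blank even if your clone expresses well. In this medium, proteolysis can set in without warning and consume everything secreted, so prevention comes first.

When preparing the vessel, dissolve about 5 g of ammonium chloride per liter, then titrate to pH 6. This is the change that matters most. With 80% of the phosphoric acid gone, much less ammonia enters during titration, leaving nitrogen for only about 12 g/L of dry cells. Later additions follow acidity and may fall short.

Once glycerol feeding begins, test ammonium and freeze supernatant every few hours. Respond promptly to a slide toward zero with more ammonium chloride. The benefit has not been rigorously established, so this series is also your check that it works for your protein.

Determine yield from the intact band on reducing gels, because disulfide bonds can disguise cuts. Some clipping may remain. If it is substantial while ammonium is plentiful, induce for less time at lower density. Should ion exchange follow, dilute or diafilter to offset the added salt.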